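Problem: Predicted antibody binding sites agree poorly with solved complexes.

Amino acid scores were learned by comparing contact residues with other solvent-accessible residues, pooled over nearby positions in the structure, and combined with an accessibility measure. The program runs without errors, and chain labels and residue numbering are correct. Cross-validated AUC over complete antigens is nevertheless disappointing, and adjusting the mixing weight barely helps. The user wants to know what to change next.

Concluding that composition is uninformative would be premature. The surface-only background removed much of the surface-versus-core signal that pooled scores rely on, and an exposure term cannot fully restore it.

Rebuild the table as log[p_epitope(a)/p_background(a)], counting residues within 4 Å of antibody as epitope and all others, including buried ones, as background. Repeat the spatial sum, retune, and compare both versions on identical homology-split folds. Expect a few hundredths of AUC, more after a harsh filter than a mild one. For ranking only exposed residues, the better background is unsettled, so test both using surface-only AUC.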